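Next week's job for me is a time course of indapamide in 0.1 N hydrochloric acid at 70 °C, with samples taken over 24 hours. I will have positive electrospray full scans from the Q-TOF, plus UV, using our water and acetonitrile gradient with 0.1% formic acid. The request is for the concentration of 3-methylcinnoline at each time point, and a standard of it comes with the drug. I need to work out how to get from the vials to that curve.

Indapamide in acid makes me think of impurity C, which can turn up mainly at m/z 147.0917 and barely register at its calculated 149.1073. If that were my target, I would extract both. But I have been asked for 3-methylcinnoline, and its normal [M+H]⁺ at 145.0760 is the right ion. I can set this up like any other assay.

First I'll calibrate the mass axis and inject a fresh solution of the standard in full scan at low collision energy. Extracting 145.0760 with a window of ±0.003 Da will give me its retention time and an idea of the response.

Next I'll take a sample at time zero and at each planned interval. I'll cool and neutralise each one promptly, dilute them all in the same way, and write down the dilution factor. An acid blank without drug will go through the same handling.

I'll make the calibrators in that neutralised, diluted blank so that their salt content matches the samples. I'll also spike a portion of a late sample with a known amount to check recovery in the presence of the drug and its other products.

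For the sequence, I'll divert the early salt front to waste, put a solvent blank after the highest calibrator, and repeat a middle calibrator at intervals to follow any drift.

Then I'll extract 145.0760 from every file and integrate the peak at the standard's retention time, keeping the integration settings constant. Anything above the calibration range gets diluted and reinjected, and anything under the quantification limit gets reported as such.

Finally, I'll read the concentrations from the 145.0760 calibration line, multiply by the dilution factors, and plot them against heating time.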